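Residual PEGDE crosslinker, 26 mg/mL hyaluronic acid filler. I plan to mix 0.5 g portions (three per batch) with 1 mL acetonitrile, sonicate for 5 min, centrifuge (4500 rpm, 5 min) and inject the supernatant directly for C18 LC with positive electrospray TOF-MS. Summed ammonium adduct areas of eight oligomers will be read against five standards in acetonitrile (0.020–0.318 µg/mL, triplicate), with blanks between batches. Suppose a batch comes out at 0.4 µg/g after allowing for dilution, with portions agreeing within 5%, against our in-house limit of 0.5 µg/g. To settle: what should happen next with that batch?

Suppose this batch were released and later proved to exceed the limit. The standards would have shown linearity, the blanks no carryover, and the portions good precision. The extract, at roughly 0.13 µg/mL, would have been comfortably within range. None of those checks shows whether PEGDE in filler gives the same signal as PEGDE in acetonitrile, and a shortfall of just over 20% would make a failing batch read 0.4 µg/g.

The likeliest place for that shortfall is the electrospray source. Acetonitrile removes most of the hyaluronic acid, but the supernatant is about one-third water and carries some buffer salts, soluble fragments and any lidocaine. Co-eluting material can suppress ionisation. PEG chains also bind sodium readily, so sodium from the filler can divert signal from the ammonium adducts being counted. The C18 column sends most salt through early, and ammonium in the mobile phase helps, but a remaining effect of 20% is quite plausible in such a crude extract. It would affect all three portions alike, and summing oligomers would not cancel it.

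Extraction is equally hidden from the controls. The gel collapses in acetonitrile and may retain some PEGDE. This loss is probably smaller, since PEGDE is very soluble in the liquid, but 10% lost here and 15% in the source would put the true content at about 0.52 µg/g.

The batch should therefore be held, because the result establishes neither a pass nor a failure. The next step is standard addition, spiking portions with, for example, 0, 0.25, 0.5 and 0.75 µg/g, allowing the spike to penetrate the gel before extraction, keeping solvent volumes constant and confirming linearity. Spiking finished extracts as well would separate signal suppression from extraction loss. Release is justified only if the corrected result, including its uncertainty, is below 0.5 µg/g.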